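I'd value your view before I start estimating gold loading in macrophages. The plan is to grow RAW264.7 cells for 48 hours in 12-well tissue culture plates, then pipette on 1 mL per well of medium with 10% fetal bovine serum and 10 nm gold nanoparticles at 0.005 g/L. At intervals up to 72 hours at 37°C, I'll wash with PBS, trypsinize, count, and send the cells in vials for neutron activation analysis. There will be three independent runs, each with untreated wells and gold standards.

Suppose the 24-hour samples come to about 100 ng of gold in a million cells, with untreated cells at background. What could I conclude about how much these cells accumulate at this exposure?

At 0.005 g/L, each well holds only 5 µg of gold, so I'd first ask whether tips and plastic could take enough to lower the exposure. They would have to remove micrograms. But your particles arrive in 10% serum, whose proteins are roughly a thousand times more abundant by mass and quickly coat both gold and plastic, and the wells will already have spent two days under medium and cells. Losses should be too small to change your reading. The cells themselves have taken only 2% of the dose, so they aren't running short either.

That leaves a straightforward conversion. Your 100 ng per million cells is 0.1 pg per cell, and a 10 nm gold sphere weighs about 10⁻¹⁷ g. With untreated cells at background, you could conclude that RAW264.7 cells accumulate roughly 10,000 particles each, on average, in 24 hours at 5 µg/mL. Report that as cell-associated gold, since neutron activation measures the total, with the spread across your three runs. The later samples will show whether loading levels off.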